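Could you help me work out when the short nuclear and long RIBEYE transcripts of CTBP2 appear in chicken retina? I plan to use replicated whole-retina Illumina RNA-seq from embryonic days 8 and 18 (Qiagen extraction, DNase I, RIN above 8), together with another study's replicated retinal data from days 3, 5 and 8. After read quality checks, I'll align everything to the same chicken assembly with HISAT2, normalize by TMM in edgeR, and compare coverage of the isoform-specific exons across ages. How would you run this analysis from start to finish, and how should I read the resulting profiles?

I start with the tissue, where RIBEYE comes mainly from photoreceptors and bipolar cells, so whole-retina abundance will reflect both their numbers and their maturation. Extraction should retain both transcripts, but poly(A) selection can leave broken 5′ ends behind, and that is where the distinguishing exons sit.

Could that, or another difference between studies, imitate development? TMM won't remove transcript-specific bias. However, day 8 appears in both datasets, days 8 and 18 share a protocol, and both first exons join the same downstream sequence. A modest offset is plausible and would be visible, but it is very unlikely to turn an absent exon into an abundant one.

Following the reads onward, I could lose them at counting if either first exon is unannotated. Inspecting the genomic alignments takes care of that.

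I would therefore check and trim reads, align identically with HISAT2 allowing novel junctions, and define both first exons from coverage and their splices into the shared exons. I'd count those exons and junctions, calculate TMM factors from all genes, and test ages within each study in edgeR, linking the series through day 8. For isoform proportions I'd use junction counts, because RIBEYE's much longer exon collects more reads.

I expect the short transcript from day 3 onward, with RIBEYE negligible or low through day 8 and strong by day 18. If the day 8 profiles agree, I'd read that as real developmental induction between days 8 and 18, consistent with ribbon synapse formation. Dating it more closely would need intermediate ages.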